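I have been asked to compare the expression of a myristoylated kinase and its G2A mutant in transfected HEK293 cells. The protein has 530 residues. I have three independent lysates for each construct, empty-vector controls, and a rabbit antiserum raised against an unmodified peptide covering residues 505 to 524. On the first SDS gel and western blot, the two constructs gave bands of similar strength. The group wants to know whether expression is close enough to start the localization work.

The immunogen sits at the C-terminus, about five hundred residues from the glycine that carries myristate. That position decides how I can read these bands.

I would be cautious if the serum had been raised against an unmodified peptide near the N-terminus. Such a serum can almost entirely miss the myristoylated form, even after SDS treatment and even if the peptide omits Gly2. Similar bands could then conceal a large excess of wild-type protein. However, that concern depends on the fatty acid being next to the epitope. Here they are at opposite ends of an unfolded chain, so both forms should be detected alike.

I will therefore do ordinary densitometry. I will confirm that the band is missing from the empty-vector lanes, choose a loading and exposure within the linear range, subtract background, and divide each band by the total-protein stain for its lane. Then I will compare the constructs across the three replicates. If the values agree, I will report similar expression and tell the group to begin localization.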